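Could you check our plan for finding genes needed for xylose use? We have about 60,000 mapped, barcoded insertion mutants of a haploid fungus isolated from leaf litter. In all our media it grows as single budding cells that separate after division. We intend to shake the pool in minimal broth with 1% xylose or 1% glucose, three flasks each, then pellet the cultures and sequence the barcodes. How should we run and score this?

Go ahead with the shaken flasks. Liquid pools become a concern when a fungus grows as mycelium. Hyphae extend and fuse without separating into cells that remix, which may let chance differences between germlings dominate the biomass. For such fungi, the better default is to grow the pool on agar and harvest new conidia. Your organism buds into separate cells, so its descendants mix throughout the flask and a pellet samples them fairly.

1. Revive the library in rich broth, using enough cells to represent every mutant many times over.
2. Wash and mix the cells, and freeze a portion as the starting reference.
3. Inoculate the three xylose and three glucose flasks from that same suspension. Grow them for a similar number of doublings.
4. Pellet a well-mixed sample from each flask. Extract DNA from these and the reference, then amplify and sequence the barcodes.
5. Keep insertions in the central 90% of coding regions. Require three reads per barcode and twenty per gene, summed across the samples being compared.
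6. Calculate each barcode's fitness as log2(final relative abundance / reference relative abundance), and average within genes. Divide gene fitness by its estimated standard error to obtain a t-like statistic.
7. Repeat the calculation with glucose as the reference. Call a xylose-specific defect when fitness is below −1.5 and the statistic is below −3 in both comparisons. The glucose comparison removes mutants that grow poorly on either sugar.

Before adding more conditions, check that replicate scores correlate and that known xylose pathway mutants are depleted. Both checks matter, because strong positive controls can show through noisy data. Give priority to genes supported by several insertions, and confirm them with individual mutants. Genes with too few insertions or reads remain untested.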